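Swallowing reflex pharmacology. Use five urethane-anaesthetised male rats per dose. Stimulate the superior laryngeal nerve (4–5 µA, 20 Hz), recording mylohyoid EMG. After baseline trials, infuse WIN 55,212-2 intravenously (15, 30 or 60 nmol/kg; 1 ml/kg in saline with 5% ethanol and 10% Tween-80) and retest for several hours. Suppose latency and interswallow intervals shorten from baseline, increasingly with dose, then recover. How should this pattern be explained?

The vehicle contains ethanol and Tween-80, neither wholly inert, but every rat receives the same 1 ml/kg whatever the drug dose. A constant vehicle load cannot explain shortening that grows with dose. The ethanol also amounts to only about 40 mg/kg, far below a sedating dose, so any solvent contribution should be a small offset shared by all groups.

The pattern therefore indicates that WIN 55,212-2 reversibly facilitates the swallowing reflex. Shorter latency means swallows are triggered more readily, and shorter intervals mean they repeat faster, consistent with cannabinoid modulation of the brainstem swallowing network. Recovery fits drug redistribution and clearance, and argues against steady drift in the preparation.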